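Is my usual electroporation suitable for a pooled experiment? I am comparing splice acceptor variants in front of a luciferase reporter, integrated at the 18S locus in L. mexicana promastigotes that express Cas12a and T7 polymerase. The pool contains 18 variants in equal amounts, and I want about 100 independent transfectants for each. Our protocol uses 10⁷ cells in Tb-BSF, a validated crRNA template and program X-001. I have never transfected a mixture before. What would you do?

Most people would start with one ordinary Tb-BSF transfection, and that is the right choice here.

The buffer becomes a limitation when variants multiplied by coverage runs into the millions. A routine cuvette yields only thousands of transfectants, so such libraries call for Cas12a cutting combined with the Lonza Basic Parasite Nucleofector kit and 10⁸ cells per cuvette. The kit is roughly 20-fold more efficient.

You have 18 variants, however, so your target is 18 × 100 = 1,800 transfectants. At around one per 1,400–2,000 cells, your 10⁷ cells should give 5,000–7,000, about three times what you need.

Transfect the donor mixture and crRNA template as usual, and select for the donor after six hours while maintaining Cas12a selection. Because that rate is only an estimate, plate a limiting dilution before appreciable growth and calculate efficiency as −ln(fraction of empty wells) ÷ input cells per well. If you fall short, add another cuvette. Carry well over 1,800 viable transfectants at each passage, and sequence the pool to confirm that all 18 are represented.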